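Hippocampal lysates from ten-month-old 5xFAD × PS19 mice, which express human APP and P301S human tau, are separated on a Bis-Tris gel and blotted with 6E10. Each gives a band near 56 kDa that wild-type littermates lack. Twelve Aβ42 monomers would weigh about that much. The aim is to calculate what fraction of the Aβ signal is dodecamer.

A band sums everything detected at its position:

Signal = background + APP-dependent signal + tau-dependent signal.

Wild-type mice lack both transgenes, so comparing against them removes only the first term. The third may be substantial: lysate containing mutant human tau without human APP can give a 6E10 band near 55 kDa. Counting it could inflate the dodecamer estimate by the entire band.

Exposing that term requires tau without APP. Run PS19-only littermates, matched for age, region and extraction, alongside 5xFAD-only, wild-type and synthetic Aβ lanes. Probe duplicates with secondary alone and for total human tau. A blank PS19 lane is informative only if it holds at least as much tau as the samples.

A PS19 band cannot be human Aβ. If it needs primary antibody and comigrates with tau, suspect cross-reaction and exclude the corresponding sample band until identified. Subtraction would assume equal tau contributions, which you cannot guarantee.

Tau's role is unconfirmed, and the evidence is incidental, so check whether tau immunodepletion removes the band while mock depletion leaves it.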